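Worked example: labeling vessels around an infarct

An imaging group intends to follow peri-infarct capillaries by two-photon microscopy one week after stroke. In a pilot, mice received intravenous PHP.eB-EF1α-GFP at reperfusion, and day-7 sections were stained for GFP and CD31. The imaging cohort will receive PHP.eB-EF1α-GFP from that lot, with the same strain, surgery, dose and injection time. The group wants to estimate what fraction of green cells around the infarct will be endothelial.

A reporter pilot can mislead when it stands in for a vector with different cargo, or when healthy animals stand in for injured ones, since either change can shift which cells are labeled. Here the GFP vector is itself the final construct, and it was tested in the intended model on the intended day. The pilot therefore applies directly. For each mouse, divide the peri-infarct cells positive for both GFP and CD31 by all GFP-positive cells in that region. Report the mean and spread across mice, and plan the imaging accordingly.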